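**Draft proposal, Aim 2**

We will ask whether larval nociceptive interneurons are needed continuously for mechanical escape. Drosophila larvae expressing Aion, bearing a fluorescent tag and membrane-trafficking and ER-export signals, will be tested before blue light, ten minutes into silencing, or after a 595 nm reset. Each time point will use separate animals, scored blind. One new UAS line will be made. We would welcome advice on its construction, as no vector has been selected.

**Colleague's review**

A panel's first objection would be sensitisation from repeated prodding, which your separate animals dispose of.

My own comment concerns reusing ordinary expression habits with a cargo that reaches its target unusually well. Improved delivery changes how much is enough. Anyone who picks the most powerful cassette to be safe risks perturbing the cells all the time, when the design requires them to be perturbed only on command.

In this aim, the trafficking signals make the opsin efficient, and two of your three groups are meant to represent an intact circuit. With too much expression, the unlit group would escape poorly and shrink the apparent effect of silencing. The reset group would also fall short of genetic controls, which you might misread as lasting harm from a brief interruption.

The proposal should say that trafficking-enhanced Aion needs less expression than its parent, and that in these neurons it compromises baseline nociception from 20×UAS but inhibits well enough from 5×UAS. Don't offer a mechanism, because none is established. Specify pUAST-attB, with its five UAS repeats, integrated at attP2 and without a translational booster. Then add a first milestone: dark-reared, retinal-fed larvae must match parental and no-retinal controls before any activating light. Accept the line only if it also responds clearly less throughout your ten minutes and recovers after an immediate reset.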